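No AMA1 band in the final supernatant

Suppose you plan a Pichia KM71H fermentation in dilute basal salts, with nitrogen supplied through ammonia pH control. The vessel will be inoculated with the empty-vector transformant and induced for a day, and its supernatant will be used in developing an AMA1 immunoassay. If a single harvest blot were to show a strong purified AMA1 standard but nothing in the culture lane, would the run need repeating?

The strain carries an empty vector, so it has no AMA1 gene and the lane should be blank. An empty harvest is ambiguous when an ammonia-fed culture actually secretes AMA1, because sudden proteolysis can erase everything it made. That case calls for sampling every few hours and, if the band disappears, testing ammonium chloride. Here there was never any AMA1 to lose, and the standard shows that detection works. Accept the negative result, leave the medium alone, and use the supernatant as your assay's negative control.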